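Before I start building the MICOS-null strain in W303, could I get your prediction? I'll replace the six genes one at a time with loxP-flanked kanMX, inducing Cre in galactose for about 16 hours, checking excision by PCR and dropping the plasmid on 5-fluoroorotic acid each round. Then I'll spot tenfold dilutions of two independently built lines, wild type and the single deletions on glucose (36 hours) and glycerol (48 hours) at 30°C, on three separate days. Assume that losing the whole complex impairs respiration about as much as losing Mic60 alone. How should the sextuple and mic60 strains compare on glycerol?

The main thing that could separate these strains is damage acquired during construction. Six rounds of cloning give several chances to pick a petite, and MICOS mutants can maintain mitochondrial DNA less well. However, W303 is comparatively stable in this respect, and a petite clone would fail completely on glycerol, which is easy to distinguish from the partial mic60 defect. Patching each intermediate on glycerol will keep you from carrying one forward.

Cre can also recombine loxP scars at different loci, and transformation or 5-fluoroorotic acid selection can leave stray mutations. These should affect a minority of clones, and to mislead you they would need to cause a similar respiratory defect in both independent lines. That is unlikely, especially if you recheck all six junctions in the finished strains. The glucose plates will expose general sickness.

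Under your assumption, both sextuple lines should grow about as well as mic60 on glycerol, fading out at the same dilution with similarly small colonies. Both should be poorer than wild type while looking close to normal on glucose. Tenfold spots won't resolve a subtle difference, but they suit this comparison, and I would build the strain as planned.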